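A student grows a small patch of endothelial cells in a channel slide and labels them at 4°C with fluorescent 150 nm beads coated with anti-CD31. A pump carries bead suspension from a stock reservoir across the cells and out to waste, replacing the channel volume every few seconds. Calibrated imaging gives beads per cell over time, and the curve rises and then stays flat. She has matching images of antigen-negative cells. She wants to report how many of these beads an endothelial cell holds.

A bead-binding curve can flatten either because the cells have no more room or because the suspension has no more usable beads.

**Question 1. When does a plateau understate capacity?**

The risk arises when many cells share one fixed batch of beads. Loading can then stop at about half of capacity although some 95% of the beads remain free. A plausible but unconfirmed reason is that only a minority carry enough well-oriented antibody, and these are used up first. In that setting, one replaces the suspension with fresh beads, round after round, until loading stops rising.

**Question 2. Could that explain this student's curve?**

No, because her suspension passes over the cells once and goes to waste. Every few seconds the patch meets unused stock, with its full share of good binders. Her curve stays flat while fresh beads keep arriving, which is the very endpoint that separate rounds would be designed to reach. She can analyse the data she has in the ordinary way.

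**Question 3. How should she obtain and report the number?**

First, she subtracts the antigen-negative count at each matching time, since nonspecific binding builds up with exposure.

Second, she fits the corrected counts to b(t) = A(1 − exp(−kt)), where t is the time since beads reached the cells, k is an apparent rate constant and A is the plateau.

Third, she checks that the residuals show no trend and that A agrees with the late readings.

Finally, she reports A as the capacity, with its uncertainty, and states the bead product, concentration, temperature and flow rate.

She need not make A agree with the close-packing estimate of 0.91 × 4R²/r² for cell radius R and bead radius r. That is only a rough ceiling even for round cells, and hers are spread on a surface.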